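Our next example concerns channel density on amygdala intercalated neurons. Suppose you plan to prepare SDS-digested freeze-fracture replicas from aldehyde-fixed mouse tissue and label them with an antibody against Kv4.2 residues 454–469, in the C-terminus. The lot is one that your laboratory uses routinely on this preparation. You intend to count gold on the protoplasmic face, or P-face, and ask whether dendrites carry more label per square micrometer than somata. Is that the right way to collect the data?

It is. There is a Kv4.2 antibody for which the immunogen gives the wrong prediction in these very cells. K57/1, raised against a predicted extracellular loop, labels the P-face in aldehyde-fixed rodent intercalated neurons, where you would have expected the exoplasmic face. With that reagent, you look at both faces and accept the surprising one because its labeling disappears in knockouts and matches a second antibody to the channel.

Now look at which residues our antibody recognizes. They lie in the intracellular C-terminus. A cytoplasmic epitope predicts P-face labeling, and that is exactly what this antibody gives in this preparation. Whatever accounts for K57/1, it gives us no reason to change the rule here. Nor are we introducing a new lot or preparation that would call for a fresh pilot.

So let us walk through the ordinary procedure. First, fix with 1% formaldehyde and 15% of a saturated picric acid solution, and trim slices to the intercalated clusters. Second, cryoprotect, freeze, fracture and replicate the tissue, then digest it with SDS. Third, block the replicas and apply the C-terminal antibody at 1.6 μg/ml, followed by a gold-conjugated secondary. Carry your normal specificity controls along with them.

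Fourth, identify somatic and dendritic P-faces by their morphology, choosing fields without regard to how much gold they carry. Otherwise you will favor the most heavily labeled patches. Fifth, outline each area, count its particles, divide the count by the area, and correct for background in your usual way.

Finally, summarize each compartment within each mouse, since many profiles from one animal do not amount to many independent animals. Then compare the somatic and dendritic P-face densities, just as you planned.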